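"This morpholino barely works" would be the easy misreading of an early sample from lab-grown retina. These molecules make cells skip a piece of RNA, and peak within days in flat cultures. In mature retinal tissue the effect climbs for weeks, possibly because they enter slowly and persist.

My other reading concerns mice given a vaccine carrying a tumor self-antigen. Killer T cells can be undetectable at the usual antiviral peak and evident a month after dosing, perhaps because their precursors are rare. In both, I see something slow being dismissed at an hour appointed for something fast.

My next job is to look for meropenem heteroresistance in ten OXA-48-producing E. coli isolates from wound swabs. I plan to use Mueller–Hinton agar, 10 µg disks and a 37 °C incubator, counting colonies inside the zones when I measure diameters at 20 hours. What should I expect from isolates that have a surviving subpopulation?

My counting time is inherited too, from the diameter measurement. The lawn matches the flat culture or antiviral response, and the survivors match the latecomers. So I should expect that some true positives may look perfectly clean, though I can't predict how many.

The particular fact to remember is that OXA-48-like producers can reveal colonies between 20 and 40 hours. I'll keep the 20-hour diameters, photograph the plates, and leave empty zones undetermined until a second reading at 40. To address decaying drug, I'll incubate a susceptible strain and a meropenem–avibactam disk just as long. Both zones should stay clear, and I'll repeat the run if the susceptible strain grows inside its own.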